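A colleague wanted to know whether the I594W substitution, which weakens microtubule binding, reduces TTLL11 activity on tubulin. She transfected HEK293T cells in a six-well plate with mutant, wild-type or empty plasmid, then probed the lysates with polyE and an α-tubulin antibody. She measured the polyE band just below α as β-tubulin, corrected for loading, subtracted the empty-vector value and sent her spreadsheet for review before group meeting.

Her β band was assigned by position alone. In HEK293T cells, TTLL11 also glutamylates an unidentified protein between α and β, even when microtubule binding is weakened. She may have measured that protein, which would make I594W look active, and empty-vector subtraction would leave the error intact. She should reprobe with a β-tubulin antibody, quantify only the polyE signal that aligns with it, and record the intervening band separately. Evidence for this band is qualitative, so she should check that it persists in her mutant lane while the true β signal fades.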